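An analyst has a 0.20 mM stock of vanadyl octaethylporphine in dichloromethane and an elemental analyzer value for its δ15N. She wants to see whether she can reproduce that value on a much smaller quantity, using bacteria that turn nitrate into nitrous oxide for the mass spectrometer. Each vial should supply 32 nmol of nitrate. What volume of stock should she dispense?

Each molecule contributes four nitrogens, so P moles of pigment give nitrate N = 4PY + B, where Y is yield and B is blank.

Insolubility suggests a small Y, but alkalinity probably governs it. Decomposing 0.05 M persulfate consumes about 0.1 M hydroxide, depleting weakly basic reagents. With 0.05 M potassium persulfate in 0.5 M NaOH, Y approaches one for this compound without irradiation.

Therefore P = 32/4 = 8 nmol, or 40 µL. Dry this, autoclave it tightly capped with 1 mL of reagent (try 120°C for 55 minutes), and verify Y = (N − B)/(4P).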